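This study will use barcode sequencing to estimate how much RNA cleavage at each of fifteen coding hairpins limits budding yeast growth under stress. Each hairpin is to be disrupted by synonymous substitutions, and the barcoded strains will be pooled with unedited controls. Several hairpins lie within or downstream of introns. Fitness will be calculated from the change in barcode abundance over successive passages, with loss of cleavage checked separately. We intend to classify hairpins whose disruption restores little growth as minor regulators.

A ranking taken straight from the substitution barcodes could label an important hairpin as minor. In budding yeast BDF2, a synonymous edit leaves no detectable Rnt1p cleavage product but creates a 3′ splice site that the cell uses. It rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion, probably because more transcripts enter splicing-driven decay. The behaviour is known for BDF2, and its extension to our genes is not established, so we will check for it as follows.

1. We will mark every hairpin that lies downstream of a usable 5′ splice site. This splicing route cannot operate without one.

2. For each marked hairpin, we will build a small in-frame deletion alongside the substitution, with its own barcodes and the same cleavage check. This pairing is the main safeguard, since extra barcodes for one edit would all share its side effects.

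3. We will inspect each synonymous edit and its flanks for new 3′ splice site motifs just after a pyrimidine-rich tract.

4. Both alleles will be grown in the same pool, at a stress level where rescue is clear but not saturated. Two alleles that both restore full growth could conceal a difference.

5. Each allele's fitness will be the slope, against generations, of the log ratio of its reads to those of the unedited controls. We will report deletion fitness minus substitution fitness, with its uncertainty across replicates.

6. To look for new junctions, we will sequence RT-PCR products extending from upstream of the 5′ splice site to beyond the edit.

7. A gap will be recorded as an effect specific to one allele. It does not show which, because removing residues can alter a protein's stability or activity.

Where the pair agrees, we will use the synonymous allele's estimate. No marked hairpin will be classed as minor on weak rescue by its substitution alone.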